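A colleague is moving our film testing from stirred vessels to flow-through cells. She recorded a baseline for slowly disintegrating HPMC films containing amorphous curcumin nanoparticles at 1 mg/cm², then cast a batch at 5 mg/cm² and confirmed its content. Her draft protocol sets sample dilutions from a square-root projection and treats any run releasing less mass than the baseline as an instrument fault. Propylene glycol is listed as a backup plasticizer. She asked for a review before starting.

Most people would scale up the baseline as she did and assume that more drug cannot give less release. Here it can. The particles probably dissolve faster than curcumin leaves the gel, causing precipitation inside the film. Fresh medium flowing past does not ensure that the interior stays dilute. Her dilutions could hide the signal, and her acceptance rule could discard a correct result. I recommend these changes.

First, delete that rule and run both loadings together at the same flow rate. Use the low-loading control to judge instrument performance.

Second, time complete disintegration in simulated saliva. Around nine hours is cause for concern and around six is more promising, but no cutoff is established, and flow may alter erosion.

Third, prepare for only a few percent release. Each collected sample's expected concentration is measured payload × area × fraction released during that interval ÷ volume collected. Include low standards and dilute the first samples as little as possible.

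Fourth, sum the collected amounts and plot entire curves as percent and mg/cm². Look for an early plateau or less mass from the stronger film. If either appears, assay the spent film and examine it by X-ray diffraction. Compare dose per total volume, and the outlet concentrations, with measured solubility to exclude saturation of the medium.

Fifth, make a faster-disintegrating matrix the backup, since this matters most for recovery. Hydroxypropyl starch can release most of a high payload within four hours, while pregelatinized starch may level off nearer two-thirds. Propylene glycol is unlikely to help. Small additions of alginate or polyvinyl alcohol tend to help only at low loading and reduce entrapment.

Finally, recheck content uniformity and storage crystallinity in any replacement. The evidence covers little beyond one formulation system, and precipitation is inferred, so she should include intermediate loadings to find where her own films begin to fail.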